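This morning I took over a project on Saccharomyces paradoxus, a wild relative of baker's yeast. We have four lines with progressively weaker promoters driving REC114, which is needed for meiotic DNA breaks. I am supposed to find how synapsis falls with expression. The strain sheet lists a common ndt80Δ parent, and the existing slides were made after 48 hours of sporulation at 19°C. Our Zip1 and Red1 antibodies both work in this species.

The ndt80Δ parent is what catches my eye. In baker's yeast, long, cold arrest restores considerable synapsis to some break-poor spo11 mutants and little to others, probably by allowing further cutting. These slides could likewise misrepresent how much Rec114 a normal meiosis needs. I am extrapolating across both gene and species, so I'll check by comparing arrested and unarrested versions.

For the main curve, I'll restore NDT80 in isogenic diploids homozygous for each promoter. Each gets a time course at 19°C, with the harvest set where Red1-positive nuclei and synapsis are most frequent. Red1 will decide which nuclei qualify, and I want at least 100 per line, however many slides that takes.

I'll score Zip1 as absent for up to one stretch, partial for two or more, and full when stretches fill the nucleus. Against expression, I'll plot the share of Red1-positive nuclei that are partial or full, and the share of those that are full. Neighboring harvests and physically measured crossovers should support roughly the same order.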